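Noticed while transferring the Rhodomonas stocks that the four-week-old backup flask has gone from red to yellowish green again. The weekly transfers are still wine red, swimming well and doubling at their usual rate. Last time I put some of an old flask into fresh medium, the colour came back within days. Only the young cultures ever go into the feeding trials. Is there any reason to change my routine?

No, your routine sounds fine. Old Rhodomonas cultures commonly turn yellowish green as they run out of nitrogen. The cells break down their red phycoerythrin, which lets the chlorophyll and carotenoids show through, and rebuild it when fed. That fits the recovery you saw in fresh medium.

Your weekly cultures have normal colour, swimming and growth, and they are the only ones entering the trials, so the faded backup has no bearing on your results. Keep harvesting at the same number of days after transfer, since food quality can shift before the colour does.

The backup only needs to restart reliably. Starved Rhodomonas can eventually crash quite suddenly, so replace it every three to four weeks from a healthy red culture, and keep the old flask until the new one is growing. If you'd like it to stay red longer, use a smaller inoculum and about half the light. Keeping it in a separate incubator, if you have one, also protects against equipment failure.

I'd only investigate if the weekly flasks began fading before transfer, growth slowed, or a backup failed to redden within a week or so in fresh medium. In that case, make a new batch of medium and check the light and temperature first.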